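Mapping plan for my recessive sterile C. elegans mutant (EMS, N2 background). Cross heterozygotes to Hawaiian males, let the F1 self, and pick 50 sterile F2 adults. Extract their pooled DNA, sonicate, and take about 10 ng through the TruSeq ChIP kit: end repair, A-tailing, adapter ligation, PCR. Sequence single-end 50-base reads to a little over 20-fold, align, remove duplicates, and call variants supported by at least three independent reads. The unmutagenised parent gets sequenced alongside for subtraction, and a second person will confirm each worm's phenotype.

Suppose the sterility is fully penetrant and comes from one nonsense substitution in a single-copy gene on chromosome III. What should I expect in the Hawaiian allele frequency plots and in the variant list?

Expect one broad trough on chromosome III, where the Hawaiian allele frequency falls to about zero, with the nonsense substitution inside it in essentially all reads. Unlinked regions should scatter around 50%.

Every sterile F2 carries two copies of the mutant N2 segment, so Hawaiian alleles appear nearby only through recombination. Only about half the F1 will be carriers, but the others contribute no steriles. Fifty worms supply 100 chromosomes, which should give an interval of roughly one to a few megabases, widest if the gene lies in the low-recombination centre. Individual SNPs will be noisy at 20-fold, so plot sliding windows.

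There will probably also be a shallower dip on the left of chromosome I, to roughly a third Hawaiian. This is the peel-1/zeel-1 incompatibility between the strains, and it is easily distinguished from a trough reaching zero.

The ChIP kit performs ordinary library preparation and suits 10 ng of sheared DNA. With about 20 reads expected over a homozygous site in a single-copy gene, the mutation should comfortably pass the three-read threshold.

After subtracting parental variants and known Hawaiian SNPs, the interval should contain a handful to a few dozen EMS changes, mostly G/C to A/T, with only a few altering proteins. The premature stop should stand out as the leading candidate, ready for confirmation by rescue or complementation.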